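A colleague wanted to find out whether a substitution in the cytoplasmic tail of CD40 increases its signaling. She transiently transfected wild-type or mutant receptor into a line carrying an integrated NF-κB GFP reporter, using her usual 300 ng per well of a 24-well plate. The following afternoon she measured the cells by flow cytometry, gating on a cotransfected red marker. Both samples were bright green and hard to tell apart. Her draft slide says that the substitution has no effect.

The slide goes beyond what this design can show. Overexpressed CD40 signals without added ligand, and after a day both versions may be driving the reporter as hard as it can go. A mutant about three times as active could then look ordinary. Measuring single cells does not help, because the limit can lie inside each cell.

She should repeat the experiment with 100 ng of receptor plasmid and run the cells about 9 hours after transfection, even though CD40 acts through adaptors and kinases. She should also keep a 24-hour arm in which receptor DNA rises twofold from about 6 ng to a plateau, topped up to a constant total with neutral plasmid.

At each dose and time, she should divide median GFP by that of the neutral control, then divide the mutant value by the wild-type value. A gap that appears early and at low doses, then closes at high doses, supports greater potency if matched immunoblots show equal receptor.

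The 9-hour figure has only limited support, from luciferase assays. Fluorescent proteins need time to mature, so dim samples would justify a slightly later reading.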